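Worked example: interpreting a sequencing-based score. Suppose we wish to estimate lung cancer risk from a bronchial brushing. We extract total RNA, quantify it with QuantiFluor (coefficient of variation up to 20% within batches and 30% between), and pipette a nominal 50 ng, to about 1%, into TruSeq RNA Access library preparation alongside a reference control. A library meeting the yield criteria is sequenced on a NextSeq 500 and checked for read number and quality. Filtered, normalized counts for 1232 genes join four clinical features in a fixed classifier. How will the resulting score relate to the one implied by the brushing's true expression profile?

If I imagine a wrong score despite a good reference control and passing library checks, I first suspect this sample's input amount, which the reference cannot see. Pipetting contributes only about 0.5 ng, so quantitation dominates. A 30% error means roughly 35–65 ng, and an unusually bad measurement might give half or double the target.

Would that change the profile? Using more or less of the same RNA preserves transcript proportions, and normalization removes differences in total counts. To matter, input would have to fall far enough that few distinct molecules were sampled, causing dropouts that extra PCR duplicates could conceal. But this capture method is designed for inputs of a few tens of nanograms, and about 10 ng of intact RNA. I would need roughly a fivefold shortfall to approach that, well beyond the stated variation, and a severe shortfall would probably also reduce yield. Remaining counting noise tends to average out across 1232 genes, while the clinical features are unaffected.

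I therefore expect the score to closely match the one implied by the brushing's true profile, with small technical scatter and no meaningful shift from quantitation or pipetting. Only a score already very near a threshold is likely to change category.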